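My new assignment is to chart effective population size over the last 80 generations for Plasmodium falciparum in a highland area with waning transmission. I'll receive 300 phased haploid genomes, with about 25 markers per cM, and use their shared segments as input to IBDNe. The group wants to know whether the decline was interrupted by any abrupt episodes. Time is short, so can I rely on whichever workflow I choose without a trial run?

I should use hmmIBD at 2 cM, report the broad trend, and require independent evidence for any bottleneck. Those choices need no trial. Even smooth histories often give a dip near 20 generations ago, so reading the curve literally could invent an episode.

In simulated declines, segments from ancestors less than 1.5 generations back produce part of that dip, and taking them out greatly reduces it. I can also be sure that a 4 cM minimum would retain these long segments.

What does need a trial is how much they matter here, since results differ among labs. I'll simulate a smooth decline with our sampling, markers and recombination rate. Using the saved genealogies, I'll remove the young true segments and same-pair calls overlapping them, then compare true and called curves before and after.

Real segments lack known ages, and pruning until no pair shares over half its genome still leaves field dips. Stricter pruning is unproven, so I'd test it in simulation if relatives are implicated. I'll schedule the simulation now and label any dip there a possible artifact.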